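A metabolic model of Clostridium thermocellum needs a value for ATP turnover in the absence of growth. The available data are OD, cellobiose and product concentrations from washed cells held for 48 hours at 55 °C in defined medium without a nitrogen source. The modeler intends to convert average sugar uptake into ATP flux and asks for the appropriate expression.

ATP flux follows fermentation, so arrest must leave catabolism working. Nitrogen-free cells stall after about a day, leaving half their cellobiose, possibly because ammonium activates glycolytic enzymes. These data would therefore underestimate turnover. Collect new data with urea present, sodium sulfate absent and 0.01 g/L cysteine, waiting about one doubling for sulfur-limited arrest.

Each cellobiose split but not fermented releases two glucoses. In molar concentrations, it follows that:

F = cellobiose consumed − ½ × glucose released

q = F / (biomass concentration × interval length)

Multiply q by the model's ATP yield per fermented cellobiose, separately for each interval, because q falls rapidly at 55 °C.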